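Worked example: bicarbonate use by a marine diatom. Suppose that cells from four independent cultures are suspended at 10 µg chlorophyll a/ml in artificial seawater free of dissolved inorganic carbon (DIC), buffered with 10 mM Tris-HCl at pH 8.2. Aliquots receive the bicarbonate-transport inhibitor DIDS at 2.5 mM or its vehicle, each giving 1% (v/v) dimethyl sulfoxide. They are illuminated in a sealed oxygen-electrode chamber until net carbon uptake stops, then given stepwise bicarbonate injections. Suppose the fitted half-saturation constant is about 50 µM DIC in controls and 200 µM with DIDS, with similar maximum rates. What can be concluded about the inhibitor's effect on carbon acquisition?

Let's follow the carbon from the syringe to the oxygen trace. At pH 8.2 it stays mostly as bicarbonate, and the sealed chamber prevents its escape. The initial illumination removes usable leftover carbon, but the cells also consume each new addition. At a rough maximum of 150 µmol per mg chlorophyll per hour, we lose about 25 µM per minute. Slow readings would therefore inflate the fitted constants, proportionally more in the controls. That would tend to understate the difference, and we can correct it from the oxygen evolved.

Next the carbon crosses the membrane and is fixed. Could the solvent interfere here? Dimethyl sulfoxide at 1% is usually tolerated in short assays and is present in both arms. It might shift the baseline slightly, but creating a fourfold difference would require a strong interaction with DIDS, for which we have no sign. The similar maximum rates also argue against general damage to photosynthesis.

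Finally, we should ask which entry route is affected. Bicarbonate can be transported directly or converted to CO2 at the cell surface. DIDS is protein-reactive at 2.5 mM, so these curves alone cannot identify its target, although transport is the natural candidate.

We can conclude that DIDS lowers the apparent affinity for inorganic carbon about fourfold while leaving carbon-saturated photosynthesis intact. At 50 µM DIC, simple saturation kinetics give about 20% of the maximum rate instead of 50%. This supports a substantial DIDS-sensitive contribution to carbon acquisition at low DIC, consistent with bicarbonate transport, which higher DIC can overcome or bypass.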